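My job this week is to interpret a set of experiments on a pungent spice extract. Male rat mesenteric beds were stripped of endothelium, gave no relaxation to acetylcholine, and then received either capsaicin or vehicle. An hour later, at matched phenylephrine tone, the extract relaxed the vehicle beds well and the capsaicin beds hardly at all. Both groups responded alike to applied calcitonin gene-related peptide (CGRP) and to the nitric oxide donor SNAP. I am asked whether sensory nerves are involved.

A dilation lost after capsaicin can reflect lost endothelial nitric oxide (NO) as well as silenced nerves. In intact rat mesentery, the released CGRP can nearly eliminate stimulated NO production in an hour, with prostanoids keeping acetylcholine relaxation deceptively normal. With intact beds, I would therefore need to test the NO component on its own.

These beds, however, had no working endothelium before either treatment, as their failure to respond to acetylcholine confirms. The extract relaxed the vehicle group without endothelial NO, so capsaicin cannot have weakened the response by taking that NO away. An extra series to isolate it would have nothing to measure.

I can use the ordinary calculation, subtracting percentage relaxation after capsaicin from percentage relaxation after vehicle and giving the difference with its confidence interval. Tone and timing match, and the CGRP and SNAP responses show that the treated muscle can still relax. I will report that the extract causes an endothelium-independent dilation, and that the data support capsaicin-sensitive sensory nerves as its main route in this preparation.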